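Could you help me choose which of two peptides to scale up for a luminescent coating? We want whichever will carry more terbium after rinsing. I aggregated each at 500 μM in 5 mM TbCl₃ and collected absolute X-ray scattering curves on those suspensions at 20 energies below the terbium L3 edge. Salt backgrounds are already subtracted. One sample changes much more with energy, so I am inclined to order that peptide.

Hold the order, because that sample may simply accumulate more salt. Subtraction leaves this behind, and homogeneous-sphere fits can exaggerate binding about tenfold.

Fit each sample's nonresonant, cross and resonant terms together as spheres containing peptide·Tbₓ, separate TbCl₃ and water. Write terbium density as xn₁ + n₂, where n₁ and n₂ are the number densities of complex and salt, and include both in the contrast. Rank the peptides by x alone. Since scattering cannot fix that split uniquely, confirm the ranking on washed pellets using ICP-OES and ultraviolet absorbance.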